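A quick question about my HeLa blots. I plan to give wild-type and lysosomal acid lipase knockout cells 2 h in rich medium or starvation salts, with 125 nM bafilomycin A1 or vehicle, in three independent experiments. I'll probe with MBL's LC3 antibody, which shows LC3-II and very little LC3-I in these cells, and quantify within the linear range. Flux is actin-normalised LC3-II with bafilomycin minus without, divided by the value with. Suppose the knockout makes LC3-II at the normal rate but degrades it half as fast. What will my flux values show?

If these blots misled you despite clean controls, I'd first suspect the arithmetic. A cell that degrades LC3-II half as fast builds up twice the pool, so at steady state it degrades the same amount per hour. The bafilomycin-minus-vehicle difference would then look normal. Your division by the bafilomycin value avoids that trap, because the larger pool enters the denominator.

With synthesis rate s and degradation constant k, the vehicle level is s/k, and a complete block for time t adds st. Your index is therefore kt/(1 + kt), which falls when k falls. The remaining risk is compression, since very fast turnover pushes both genotypes towards 1. That would require LC3-II to turn over within minutes, which is unlikely in fed HeLa cells. The faint LC3-I doesn't matter, as it never enters your calculation.

Your flux values should be lower in the knockout, correctly indicating slower degradation, though by less than half. As rough illustrations, a wild-type value of 0.50 would become 0.33, and 0.67 would become 0.50. Starved cells won't be at steady state, so their numbers will differ, but the direction should hold. Show the vehicle and bafilomycin values too, and describe the index as fractional turnover.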